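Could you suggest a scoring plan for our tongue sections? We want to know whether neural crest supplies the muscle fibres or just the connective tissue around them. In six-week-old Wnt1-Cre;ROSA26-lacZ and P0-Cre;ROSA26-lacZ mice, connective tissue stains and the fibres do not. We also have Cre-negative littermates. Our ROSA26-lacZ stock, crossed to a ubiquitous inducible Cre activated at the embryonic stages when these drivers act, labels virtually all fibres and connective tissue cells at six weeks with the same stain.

Labelling requires a reporter that recombines while Cre is present and is still detectable when you collect the tissue. Blank cells can mislead when either ability is untested. For instance, CAG-CAT-EGFP can miss postnatal olfactory receptor neurons with both of your drivers while marking adjacent cells, although P0-Cre with ROSA26-lacZ reveals a subset. Such cases call for changing the reporter as well as the driver.

Your ubiquitous Cre cross already answers both questions. This reporter recombines at the relevant stages and is visible in tongue muscle at six weeks. You can score the animals you have in the usual way, without breeding in another reporter.

1. Take evenly spaced sections from tip to root, so that you do not overlook a local contribution.
2. Co-stain for β-galactosidase, myosin heavy chain and laminin. Use confocal images to distinguish signal inside a fibre from thin connective tissue cells pressed against it.
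3. Set the threshold on identically processed Cre-negative littermates. Experience with reporters is mixed between labs, so check each staining run with a spare slide from your ubiquitous cross.
4. Divide labelled fibres by all fibres examined, and do the equivalent for connective tissue cells. Report each mouse and driver separately, treating the mouse as the replicate.
5. Check the positives for local Cre expression, since staining records Cre activity from any source. Keep nerve-associated glia out of the connective tissue count, particularly because Schwann cells express P0 themselves.
6. Compare the two drivers. Their agreement is useful evidence here because the reporter they share works in both cell types.

If the pattern holds throughout the tongue, conclude that the crest lineage marked by these drivers supplies connective tissue and makes no detectable contribution to the fibres. State how many fibres you examined.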